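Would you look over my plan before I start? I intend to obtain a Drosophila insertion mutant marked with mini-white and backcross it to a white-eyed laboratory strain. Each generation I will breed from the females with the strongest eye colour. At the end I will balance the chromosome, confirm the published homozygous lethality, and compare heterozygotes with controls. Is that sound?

The backcross is sound, but the selection and final check are not. A stock can carry a second insertion on the same chromosome that separates during backcrossing and gives darker eyes. Breeding from the reddest flies can then discard your allele, and because both insertions can be homozygous lethal, you might never notice. This is known from one copy of one stock, and its frequency is not established. Guarding against it costs an extra line and a few PCRs.

1. Save the original stock, so that you can return to it.
2. Cross carrier females to white-eyed males for six or more generations. Compare offspring of the same age and sex, and keep every shade as its own line. Don't favour pale eyes either, since pigmentation depends on insertion site.
3. Prepare single-fly DNA from each finished line, even if you saw only one shade. Include the original stock and recipient strain.
4. Run a junction PCR with one primer in the transposon and one in the flanking gene. Add a transposon-internal reaction to detect the element anywhere, and a genomic reaction to show that the DNA amplifies.
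5. If only some pigmented flies have the junction, first try rebuilding from single positive founders until the shade is uniform. If only the original has it, restart from there. If the original also lacks it, check the primers and the stock's identity.
6. If your conclusion requires excluding a tightly linked or similarly pigmented extra insertion, try copy-number measurement or insertion mapping.
7. Measure target mRNA and compare phenotypes with wild-type siblings. A true heterozygote can fall by less than half. A second-insertion line can have raised mRNA, for unknown reasons, so don't use it as a neutral control.

Go ahead with these changes, and keep the line that gives the junction product.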